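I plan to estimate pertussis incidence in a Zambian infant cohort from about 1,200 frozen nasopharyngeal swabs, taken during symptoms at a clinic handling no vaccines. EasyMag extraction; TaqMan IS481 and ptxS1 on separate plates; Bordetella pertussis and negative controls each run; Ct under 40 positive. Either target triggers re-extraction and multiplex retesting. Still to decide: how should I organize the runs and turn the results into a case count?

Stray DNA deserves consideration because true cases will be scarce: false positives in just 1% of swabs would add twelve. However, the clinic handles no vaccines, removing a major source, and negative controls and fresh extraction address laboratory contamination. A sporadic false signal would have to recur independently to survive retesting. That is unlikely unless the original tube is contaminated or the problem is widespread enough to show in blanks. Blanks should therefore pass through extraction, as specimens do.

The targets also behave differently in weak specimens than in a strong positive control. IS481 has many copies per genome and ptxS1 has one, giving a gap of roughly six to eight cycles. The same cutoff therefore does not give equal sensitivity, and requiring both would discard real low-load infections. Conversely, IS481 also occurs in B. holmesii, and ptxS1 can detect B. parapertussis. Triggering on either is sound for screening, provided the final classification separates these patterns.

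The plan can proceed. Mix collection dates across batches so that a bad run cannot resemble an outbreak, intersperse extraction blanks, use a dilute positive control, and keep amplified material away from setup. Include a human target such as RNase P to identify inadequate or inhibited samples. Repeat runs with failed controls, and re-extract reactive specimens from the original swab medium on another day.

Count reproducible positives with both targets as confirmed. Report repeatable IS481-only results as probable, ideally after excluding B. holmesii, and treat unrepeated signals as indeterminate. Results with ptxS1 alone need species testing. Merge positive swabs from one illness into one case, then divide by the cohort's infant-time at risk. Report confirmed and confirmed-plus-probable rates as the incidence of symptomatic, PCR-detected pertussis.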